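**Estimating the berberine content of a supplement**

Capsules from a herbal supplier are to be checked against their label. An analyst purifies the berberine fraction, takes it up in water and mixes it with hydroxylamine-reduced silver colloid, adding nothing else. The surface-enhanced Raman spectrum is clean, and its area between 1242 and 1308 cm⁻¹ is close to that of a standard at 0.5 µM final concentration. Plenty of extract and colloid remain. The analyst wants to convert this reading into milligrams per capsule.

Such spectra come from silver aggregates that berberine itself creates, so intensity depends chiefly on how well each dose aggregates the particles. The signal is undetectable at 0.1 µM, peaks sharply near 1 µM and falls severalfold to a plateau at 10-100 µM. Matching one standard is therefore ambiguous, because the extract could lie on either side of the peak.

Run standards from 0.1 to 100 µM, closely spaced around 1 µM. Then measure the extract at successive twofold dilutions, using fresh colloid and equal times after mixing. A signal that rises or stays level on dilution indicates excess berberine. Keep diluting until it has passed its maximum and is falling.

Record extinction spectra too. The strongest band near 700 nm helps identify the peak, whereas visible aggregation and calculated monolayer coverage cannot.

Read two dilutions against the standards below the peak and check that they agree after correction. Multiply by the total dilution, extract volume and molar mass, and divide by the number of capsules. Residual matrix may shift or remove the peak, so check recovery with a spiked portion.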